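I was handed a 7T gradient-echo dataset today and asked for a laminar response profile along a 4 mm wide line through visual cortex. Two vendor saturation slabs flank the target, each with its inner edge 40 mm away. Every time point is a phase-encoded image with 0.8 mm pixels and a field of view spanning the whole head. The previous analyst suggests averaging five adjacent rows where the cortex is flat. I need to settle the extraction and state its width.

Do the slabs determine my width? They would if they alone defined the line and phase encoding were off, because signal surviving under their soft edges would collapse into the profile. Here every frame is phase-encoded across the whole head, so neighbouring tissue lands in its own pixels, and the slab edges are far from the target. My selection of rows sets the width, and there is no gap to calibrate. I will average the five rows, extract the response at each depth and report a 4 mm strip.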